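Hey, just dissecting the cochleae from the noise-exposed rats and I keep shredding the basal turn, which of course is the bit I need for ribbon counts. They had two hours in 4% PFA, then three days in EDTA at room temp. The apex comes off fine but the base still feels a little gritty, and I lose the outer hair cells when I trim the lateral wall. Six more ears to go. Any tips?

That grittiness means the base is still undercalcified, so put the remaining six back in EDTA before cutting any more. Your fixation sounds right for ribbons.

1. Use plenty of fresh 10% EDTA at pH 7.4, rocking at room temperature and changed daily. Give them another two or three days, since adult rat bases often need about a week. Avoid acid decalcifiers, which can spoil staining.
2. Remove excess surrounding bone and make sure the round and oval windows are open so the solution gets in.
3. Test the thick bone near the base each day. It should dent like rubber, with no crunch. Try one ear before committing the rest.
4. Separate the turns and cut the base into two or three short pieces under PBS, because short arcs lie flat and tear less.
5. Trim the lateral wall with fine spring scissors or a blade pressed straight down, holding only the modiolar side. Pulling the ligament takes the outer hair cells with it.

If it still tears, leave a rim of ligament, stain the pieces, and do the final trim just before mounting. For inner hair cell ribbon counts, ragged outer rows are survivable, so keep the damaged pieces and image them all for frequency mapping. Noise may also have removed some basal outer hair cells already, so compare with an unexposed ear.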